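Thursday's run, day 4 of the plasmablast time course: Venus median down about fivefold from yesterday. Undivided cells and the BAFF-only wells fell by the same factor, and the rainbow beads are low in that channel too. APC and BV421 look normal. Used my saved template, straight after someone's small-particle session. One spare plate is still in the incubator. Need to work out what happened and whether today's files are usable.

This is almost certainly the cytometer, since the beads fell too. My best bet is a filter swapped or blue laser power lowered for the small-particle session, which my template wouldn't necessarily restore.

I'll ask the previous user, check the Venus filter, and compare recorded voltages with Wednesday's. If scatter and other blue channels also shifted, I'll check laser power, then clean and run QC.

Once the beads match Wednesday's, I'll rerun any leftover cells, or harvest part of the spare plate today so it's still day 4.

Today's APC and BV421 results should be usable after checking compensation. Venus medians can be bead-normalized and flagged only if this was a gain or power change and the cells remain above background. With a wrong filter, I need the rerun.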